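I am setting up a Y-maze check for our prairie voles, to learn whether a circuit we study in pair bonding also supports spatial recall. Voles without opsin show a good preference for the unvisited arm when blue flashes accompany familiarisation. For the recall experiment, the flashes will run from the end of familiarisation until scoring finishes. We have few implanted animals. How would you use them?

Start with opsin-free voles, tethered and flashed on the recall schedule. Their earlier success may not survive the change in timing. Mice without opsin can become indifferent to the arms when light covers the delay and test, despite tolerating it during familiarisation. The evidence is narrow and may not extend to voles, which is why you should check.

Expect only 50–55% preference until you know more. Commit your opsin animals only if these controls score well clear of 50%. Otherwise, choose another recall task, because stimulation cannot remove a preference that is already gone.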